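Dear student,

Ionophores are meant to reveal whether an enzyme moves charge across a membrane: remove the opposing gradient, and it should run faster. Yet valinomycin can also slow a nitric oxide reductase directly, leaving it looking electrically neutral.

Embryologists have a similar trouble. They inject Smad6 mRNA into sea urchin eggs to silence BMP signals, but higher doses probably silence Nodal too, transforming more tissue than BMP loss would. Each tool reaches beyond its stated job. Now to your project.

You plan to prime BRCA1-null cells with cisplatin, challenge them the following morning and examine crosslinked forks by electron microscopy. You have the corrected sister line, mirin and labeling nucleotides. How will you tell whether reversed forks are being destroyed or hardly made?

Relying on mirin would leave you, too, reading two actions as one. Protecting reversed forks is its stated job, while its counterpart to Nodal is the gap-forming repriming pathway that priming encourages. Mirin reduces detectable gaps and may make those forks reverse instead. As with Smad6, you would credit too much to the intended process.

Since rescue fits either answer, please measure destruction directly. Pulse IdU for 20 minutes, follow with CldU and cisplatin for 60, and look for shortened IdU tracts, using unprimed, challenged cells as your positive control. Then count reversal and internal gaps in both lines, primed and unprimed, leaving mirin out. If priming spares the tracts, adds gaps and reduces reversal even in corrected cells, you have good grounds to say that fewer are made.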